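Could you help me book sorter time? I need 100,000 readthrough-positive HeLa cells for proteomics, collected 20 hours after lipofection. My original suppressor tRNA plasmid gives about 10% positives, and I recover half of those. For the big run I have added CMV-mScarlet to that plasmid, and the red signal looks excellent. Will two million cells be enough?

You could fall well short. A strong Pol II marker sharing the plasmid can make Pol III tRNA activity detectable in severalfold fewer cells, in either orientation, even when red signal and readthrough brightness look fine.

Return to your original plasmid and deliver mScarlet separately. Before booking, measure the readthrough-positive share of all live cells at 20 hours, then divide your target by that fraction and by recovery. If you keep the new construct, provisionally assume 1%: 100,000 ÷ (0.01 × 0.5) means 20 million cells. That tenfold margin rests on limited evidence, so replace it with your measurement.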